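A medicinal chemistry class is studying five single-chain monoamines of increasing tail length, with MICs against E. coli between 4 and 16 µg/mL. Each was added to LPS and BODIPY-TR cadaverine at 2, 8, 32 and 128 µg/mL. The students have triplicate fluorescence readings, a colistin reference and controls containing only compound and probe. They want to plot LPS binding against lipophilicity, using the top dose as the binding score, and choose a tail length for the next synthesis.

**Question 1. Can the top dose supply the binding score?**

It cannot do so safely. Singly charged amphiphiles can release much of the probe at a quarter of their MIC, peak near the MIC and lose signal from about twice the MIC. The freed probe probably gathers in mixed amphiphile–LPS micelles and quenches itself. Here the top dose is 8 to 32 times the MIC. Because the decline differs between compounds, the plot could favour the wrong tail.

**Question 2. Would normal controls make that score trustworthy?**

They would not, because mixed micelles need LPS, which the compound-plus-probe wells lack. Affected wells can look clear, and the decline can start below the pure compound's critical micelle concentration. Colistin does not show the decline, so it cannot validate the range.

**Question 3. How should the class obtain scores for the plot?**

1. Titrate the shortest and longest compounds to four times their MICs, with LPS present, to locate the peaks.
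2. Keeping LPS, probe, buffer and incubation time unchanged, test every compound at one eighth, one quarter, one half and one times its MIC. Shift down if the peak comes early, or extend in twofold steps if the response is small and rising.
3. Calculate 100 × (F − F0)/(Fref − F0), where F is the sample fluorescence, F0 is LPS plus probe, and Fref is that mixture with 60 µg/mL colistin.
4. Report any decline beyond replicate error as suspected quenching, and omit those points from fits. Do not call the peak saturation.
5. Plot the responses at one molar concentration that lies on every compound's rising portion, adding wells if necessary.

The pilot matters because this window rests on little evidence and the micelle explanation has not been tested directly. The turning point probably also moves with lipophilicity, the very property the class is varying.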